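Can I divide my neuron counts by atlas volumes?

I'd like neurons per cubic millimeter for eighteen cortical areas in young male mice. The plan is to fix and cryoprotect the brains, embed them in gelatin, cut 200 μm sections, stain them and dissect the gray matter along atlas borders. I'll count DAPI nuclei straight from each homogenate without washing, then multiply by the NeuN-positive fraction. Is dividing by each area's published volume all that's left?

Check the numerator first. Even without washes, this workflow gives regional sums about a quarter to a third below the opposite cortex counted whole. Any cells missing from your counts would lower the densities, since atlas volumes stay fixed.

Keep one cortex per mouse unsectioned and count it, using the same borders and white matter treatment on both sides. For a few mice, also count the sectioned side's white matter and trimmings inside that outline, and add those to your areas.

If this removes the gap, correct only for overlooked gray matter, as scaling further would exaggerate density. If there was never a gap, divide as planned. For a consistent remaining gap, the first thing to try, though it hasn't been independently verified, is:

F = intact cell total / matched sectioned cell total

Density = regional neurons × F / atlas volume

Calculate this per mouse before averaging, and list raw counts and factors. If you can't run the control, skip borrowed multipliers such as 1.4 and present the uncorrected densities as possible underestimates.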